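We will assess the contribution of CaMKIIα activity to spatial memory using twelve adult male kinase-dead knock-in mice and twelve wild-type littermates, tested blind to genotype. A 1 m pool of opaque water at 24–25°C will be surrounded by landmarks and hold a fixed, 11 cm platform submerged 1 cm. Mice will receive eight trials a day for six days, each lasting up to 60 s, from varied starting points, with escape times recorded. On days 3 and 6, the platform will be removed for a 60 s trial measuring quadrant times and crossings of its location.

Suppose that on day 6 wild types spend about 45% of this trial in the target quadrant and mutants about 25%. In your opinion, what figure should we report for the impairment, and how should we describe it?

A probe score needs reading against chance, which is 25% for one quadrant. Wild types are therefore 20 percentage points above chance, and mutants show no preference. If calling this a spatial memory deficit turned out to be wrong despite littermate controls and blinding, the likeliest unseen step would be that mutants could not see the landmarks, swim adequately or be motivated to escape, since the plan has no visible-platform trials.

Such a problem would have to be severe to erase the whole preference after 48 training trials. Slower swimming lengthens escape times and reduces crossings, but a slow mouse that knows the location still concentrates its search there. Large landmarks require only coarse vision, and littermates share the background that carries common retinal defects. Water at 24–25°C normally motivates escape, and persistent floating or wall-hugging would be obvious in the recordings. Meanwhile, CaMKIIα activity is central to hippocampal synaptic plasticity, so failed place learning is much the likelier explanation. Swim speeds, paths and a brief visible-platform session would be useful confirmation, but are unlikely to overturn it.

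The other risk lies in the arithmetic. Dividing 20 by 45 gives a 44% impairment, which wrongly treats zero as the score for no memory. Relative to chance, essentially all of the preference is lost, although a measure at its floor cannot exclude weak residual learning.

The figure to report is a deficit of 20 percentage points in target-quadrant time, 25% versus 45%, with its confidence interval and each group's comparison with chance. It should be described as a severe impairment of spatial learning and memory, with no detectable target preference in kinase-dead mice after six days of training. Crossings, escape times and the day 3 probe provide supporting evidence. Because the mutation is present throughout life, the result does not separate acquisition from retention or retrieval.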